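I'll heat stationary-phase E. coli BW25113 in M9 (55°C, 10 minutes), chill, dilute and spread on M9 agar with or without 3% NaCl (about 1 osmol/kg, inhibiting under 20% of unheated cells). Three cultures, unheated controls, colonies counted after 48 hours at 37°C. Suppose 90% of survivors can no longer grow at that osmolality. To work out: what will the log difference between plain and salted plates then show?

I picture a cell leaving ten minutes at 55°C with leaky membranes and damaged proteins. It is chilled, diluted and spread within minutes. Could it repair itself before meeting the salt? That would shrink the gap, but repair needs active metabolism and typically takes an hour or more in the warm. A short, cold wait should leave it much as it was.

On plain M9 it has time to mend and divide. On salted M9 it loses water almost immediately and must retain potassium and make glutamate and trehalose, with no betaine supplied to help. If it cannot grow at that osmolality, it leaves no colony.

I also wonder whether the competent survivors might simply be too slow to count, since heat lengthens their lag and salt slows growth on minimal agar. Most would have to be missed to shift the answer substantially. Unheated cells manage within 48 hours, so I expect mostly smaller colonies, and another day's incubation would reveal any stragglers.

I therefore expect the salted plates to carry about a tenth of the plain count, a difference of about 1 log. Background salt inhibition could add up to 0.1 log, which I can remove by subtracting the gap in the unheated controls.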